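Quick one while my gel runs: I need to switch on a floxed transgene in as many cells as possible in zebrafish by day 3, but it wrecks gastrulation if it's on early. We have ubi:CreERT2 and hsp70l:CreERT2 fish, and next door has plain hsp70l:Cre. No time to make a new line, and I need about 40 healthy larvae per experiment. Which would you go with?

Go with ubi:CreERT2 and add 4-hydroxytamoxifen (4-OHT) once gastrulation is over. It has little activity without drug, and the protein is already present throughout the embryo, so you get a long recombination window without heat stress. Plain hsp70l:Cre can leak at normal temperature, which is exactly what your transgene won't tolerate.

- Cross Cre males to floxed females, since maternally deposited CreERT2 raises the risk of early switching.
- Add 5 µM 4-OHT at 10 to 12 hpf, after checking that epiboly is complete. Keep the embryos dark at 28.5°C, refresh at 24 hpf, and wash out at 48 hpf. On the first run, compare 5 and 10 µM and keep the lower dose if coverage is similar.
- Use the active Z isomer as a 10 mM stock in ethanol, stored in dark, frozen aliquots. Heating an older aliquot at 65°C for ten minutes can restore its activity.
- Start with about 250 fertilized eggs for the treated group. With two single-insertion heterozygous parents, that gives roughly 60 double carriers, leaving room for losses. Keep about 50 per dish.
- Set aside extra embryos for vehicle-treated double carriers and drug-treated Cre-negative siblings, which reveal leak and drug toxicity respectively.

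Expect broad but somewhat mosaic switching. Score it on day 3 by fluorescence or staining if you can, since junction PCR alone won't tell you which cells switched. If treated double carriers develop axis defects, the transgene is probably still harmful during early somitogenesis, so delay the drug until 18 to 24 hpf.

I'd move to hsp70l:CreERT2 only if ubi leaks with your floxed line or recombines poorly in a tissue you need. In that case, add 4-OHT at about 12 hpf and heat at 38°C for 30 to 60 minutes. Each shock supplies CreERT2 only briefly, so if coverage is low, try many short pulses from 24 hpf. Put embryos singly in PCR tubes with 100 µl of 10 µM 4-OHT and run 16 thermocycler cycles of 25 minutes at 37°C and 45 at 28.5°C, lid heating off, refreshing drug after cycle four. The gain may vary by line, so check coverage and health on a small batch.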